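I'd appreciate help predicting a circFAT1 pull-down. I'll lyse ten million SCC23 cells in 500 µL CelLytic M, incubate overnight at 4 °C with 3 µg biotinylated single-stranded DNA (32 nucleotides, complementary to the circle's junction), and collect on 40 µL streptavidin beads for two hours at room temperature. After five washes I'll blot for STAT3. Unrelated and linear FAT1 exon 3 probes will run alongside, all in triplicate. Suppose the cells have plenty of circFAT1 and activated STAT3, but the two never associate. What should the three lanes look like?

Your three pull-downs share the lysate, beads and washes, so STAT3 sticking to streptavidin or the bead surface should contribute about equally to each. What won't automatically cancel is the sequence of each probe and whatever that probe captures.

The sequence deserves a thought because activated STAT3 binds DNA, and 3 µg of a 32-mer is roughly 300 pmol, or 0.6 µM in your lysate. If the junction probe were itself a good ligand, you would get a band in that lane alone without any circFAT1 involvement. However, STAT3 dimers prefer a double-stranded site resembling TTCNNNGAA. Your probe would need both that motif and a hairpin or self-dimer stable enough to present it through five washes. That is unlikely for an arbitrary junction sequence, and you can check it by inspection. The DNA–RNA hybrid formed on capture is also a poor substitute for the usual DNA duplex. Weak, general binding to single-stranded DNA should be similar across probes of comparable length and amount.

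The cargo differs too, since the junction probe collects circFAT1 and its proteins, while the exon 3 probe collects linear transcripts. A protein bridging STAT3 to the circle would be an association, which you have excluded. That leaves an off-target RNA or genomic fragment carrying STAT3. It would have to be abundant and selectively retained to give a clear band, and undenatured genomic DNA hybridises poorly at 4 °C. Nothing you describe makes that likely.

I would expect all three lanes to be blank or to show similarly faint STAT3 at about 88 kDa, with no reproducible enrichment by the junction probe, against a strong band in the input. Confirm by RT-qPCR that the junction probe recovered circFAT1, so that the negative blot can be read as a lack of association.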